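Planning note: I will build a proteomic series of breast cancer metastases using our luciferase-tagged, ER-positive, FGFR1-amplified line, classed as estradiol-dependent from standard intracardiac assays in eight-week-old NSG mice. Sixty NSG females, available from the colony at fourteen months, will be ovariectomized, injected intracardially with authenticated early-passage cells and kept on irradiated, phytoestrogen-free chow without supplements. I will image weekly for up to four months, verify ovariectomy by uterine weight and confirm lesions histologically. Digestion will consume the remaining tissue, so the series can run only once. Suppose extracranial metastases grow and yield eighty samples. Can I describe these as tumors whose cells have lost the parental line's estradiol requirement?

The proposed description requires that the mice lack meaningful estradiol, that unchanged parental cells would fail to grow in them, and that growth therefore reflects a change in the cells.

The first condition is reasonably covered. Uterine weight should expose ovarian remnants or substantial systemic estrogen, and the diet removes the main outside source. Local synthesis is not excluded, although mouse adrenals supply little androgen for aromatization. Authentication and histology dispose of a mistaken line or spurious luciferase signals.

The second condition is much weaker. Dependence was established in eight-week-old mice, whereas these hosts will be fourteen to eighteen months old. Aging alters marrow fat, stromal secretion and inflammation, while ovariectomy increases bone resorption and the release of matrix growth factors. An FGFR1-amplified line is well placed to exploit such a niche, because FGF signaling can sustain proliferation and activate ER with little estradiol. Entirely unchanged cells could therefore grow in an old ovariectomized mouse and still need estradiol in a young one. Whether these hosts supply enough support is unknown, but nothing in the design excludes it.

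Eighty samples would not separate these explanations, since all come from the same kind of host. Nor would the proteomes, because a reversible response to the niche and a stable adaptation could produce similar profiles. The distinction requires living cells, and digestion would permanently remove that option.

The claim therefore carries a serious risk of attributing a property of the host to the cells, and the samples should be described as metastases that grew in aged, ovariectomized mice without estradiol supplementation. Before digestion, viable cells should be banked from several independent lesions, then compared with parental cells by intracardiac injection into young ovariectomized mice, with and without estradiol. Loss of the requirement would be supported only for isolates that grow where the parental line fails.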